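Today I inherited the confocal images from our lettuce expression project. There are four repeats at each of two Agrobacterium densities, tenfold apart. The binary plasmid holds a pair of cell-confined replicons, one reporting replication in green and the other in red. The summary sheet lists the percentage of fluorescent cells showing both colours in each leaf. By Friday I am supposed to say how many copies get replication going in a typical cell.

Those percentages can only give me a lower bound. One plasmid delivers both replicons equally, but one colour might still supply most founders. That would make doubles scarce, and assuming 50:50 could cost me as much as half the true number.

So I need to recount the images as green-only (G), red-only (R) and both (B), for every repeat and density. If founders are independent and Poisson, R/(R + B) estimates the chance of having no green founder. That gives me λg = ln(1 + B/R), and likewise λr = ln(1 + B/G). I will report the total, λ = λg + λr, with the green share, p = λg/λ. I cannot borrow p from another experiment, since it varies between repeats and the cause of such skew is unsettled.

I will bootstrap whole plants for intervals. If either single-colour class is empty, I have no finite upper bound there. Finally, I will compare the densities, because a steady λ would argue against delivery being limiting. Friday's number will be an average of detectable founders.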